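Bare carbon nanotubes can survive 500 °C in oxygen, yet polyamine-coated ones probably start burning with their coating well below that. Calling all the lost weight polymer then overstates it, even after subtracting a bare-tube blank. Generally, a treatment can open a second route of loss that its control never reveals.

Exercise.

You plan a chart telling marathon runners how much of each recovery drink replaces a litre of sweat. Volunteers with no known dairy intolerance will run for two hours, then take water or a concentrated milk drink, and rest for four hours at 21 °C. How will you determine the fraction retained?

Solution. Intake minus urine would be the analogue of total weight lost, with water as the blank. The milk drink can open a second route, through the bowel, which that calculation counts as retention. The chart would then prescribe too little.

After hard exercise, concentrated milk can be malabsorbed even in these volunteers, and stool losses can cancel or reverse its apparent superiority. Weigh stool for each drink, and dry samples to find its water. For illustration, drinking 2,000 ml of water in milk and passing 500 ml of urine suggests 75% retention, but 400 g of stool at 85% water lowers that to 58%. Deduct sweat and respiratory losses too, and build the chart from what remains.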